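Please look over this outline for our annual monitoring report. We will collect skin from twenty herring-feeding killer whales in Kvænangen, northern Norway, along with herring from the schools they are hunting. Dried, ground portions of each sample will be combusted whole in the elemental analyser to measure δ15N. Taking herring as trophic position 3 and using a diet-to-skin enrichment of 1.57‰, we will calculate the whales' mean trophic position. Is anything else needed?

The plan is sound. There is a known difficulty with trophic position (TP) in these whales' skin, but it arises when individual amino acids are measured and the usual glutamic acid–phenylalanine equation is applied. That puts the animals about two levels too low. In such work, the proline equation, TP = 1 + (Pro − Phe − 3.1)/4.5, gives plausible values, although labs' results with it differ and it must first be checked against known diets.

You are combusting whole tissue, so your measurement is bulk δ15N and the amino acid constants never enter it. With the known main prey as baseline and a 1.57‰ enrichment factor, bulk values give plausible TPs for this population. The steps are the ordinary ones.

1. Collect herring from several of the schools being hunted, so that the baseline does not rest on a single catch.
2. Take the same skin layer from each whale, and use identification photographs to avoid counting an animal twice.
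3. Dry, grind and weigh the samples under your normal protocol. Keep lipid handling consistent, because extraction can shift δ15N.
4. Run whale and herring samples together, with reference materials and some duplicates, so that they share a calibration and you can estimate precision.
5. Average the herring values, then calculate TP = 3 + (whale δ15N − mean herring δ15N)/1.57 for each animal. A whale 1.6‰ above the herring would come out at about 4.0, as its diet predicts.
6. Keep the baseline and enrichment factor together as proposed, since it is the combination that gives plausible values.
7. Report the mean and the spread among whales, carrying through uncertainty in the baseline and enrichment factor. State that herring was assigned TP 3.

No amino acid analysis is needed for this report. Proceed with the sampling and calculation as outlined.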